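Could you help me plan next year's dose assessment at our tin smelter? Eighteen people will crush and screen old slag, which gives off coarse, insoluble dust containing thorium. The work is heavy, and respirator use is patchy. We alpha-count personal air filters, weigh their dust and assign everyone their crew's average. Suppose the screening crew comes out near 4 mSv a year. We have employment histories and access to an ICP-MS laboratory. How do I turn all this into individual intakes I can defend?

At that dose, plan to check the air figures by bioassay. In mineral sands workers breathing coarse, insoluble thorium dust, bioassay can imply several times the intake assigned from group air sampling. The cause is unsettled. For slag this is a risk to test, so don't borrow a multiplier.

1. Use arithmetic crew means, because geometric means understate cumulative intake. Review any crew whose geometric standard deviation reaches 2.5, and sample the most exposed people repeatedly.

2. Correct for alpha absorption in the filters. Percentage loss = 30.3L − 4.90L² + 0.283L³, where L is dust loading in mg/cm². Divide measured activity by (1 − loss/100).

3. If your sampler doesn't suit coarse dust, first try one following the inhalable convention. Multiply concentration by hours and 1.7 m³/h for heavy work. These corrections may still leave a gap.

4. Predict urinary thorium from the corrected records, and ask the laboratory whether it would be detectable above background.

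5. If so, collect two or three 24-hour urines from about five highly exposed workers and from unexposed controls for ICP-MS. Convert thorium-232 mass to activity at 4.06 Bq/mg.

6. Subtract the control background. Divide each worker's daily excretion by the ICRP model prediction for 1 Bq/day over their exposure period. This gives intake in Bq/day, to compare with air-based intake for the same period.

7. Start with Type S absorption, a 10 µm activity median aerodynamic diameter, nose breathing and 1.7 m³/h. Then try 5 and 15 µm, mouth breathing and other dissolution rates. Finer dust or mouth breathing lowers the inferred intake but raises dose per becquerel. Slower dissolution raises urine-based dose especially.

The comparison won't establish which intake is right, so report both. If they roughly agree, recheck occasionally. If bioassay is lower, examine respirator use and solubility before reducing doses. If it is consistently higher, tighten dust controls and investigate samplers and particle size.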